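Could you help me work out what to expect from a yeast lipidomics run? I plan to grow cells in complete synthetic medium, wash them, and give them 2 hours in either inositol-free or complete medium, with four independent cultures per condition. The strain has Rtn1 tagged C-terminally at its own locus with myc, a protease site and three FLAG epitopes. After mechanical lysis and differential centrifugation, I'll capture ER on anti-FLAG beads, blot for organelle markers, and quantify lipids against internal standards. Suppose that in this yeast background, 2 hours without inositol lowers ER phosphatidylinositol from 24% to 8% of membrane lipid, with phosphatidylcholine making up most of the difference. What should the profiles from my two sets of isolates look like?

Your two sets share the strain, wash, medium change and isolation, so the question is whether any shared error behaves differently without inositol.

The tag is one candidate. Rtn1 shapes ER tubules, and a tag that compromised it might matter more under lipid stress, so its effect would not automatically cancel. However, you have a small tag at native expression, and Rtn2 and Yop1 overlap with Rtn1 in function. Phosphatidylinositol falls mainly because its synthase runs short of inositol while turnover and growth continue. The tag would have to alter inositol supply or lipid flux substantially to blunt a threefold drop, which is unlikely. Comparing whole-cell lipids with the untagged parent would check that cheaply.

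Purity could also differ, since starvation changes the ER and may change what comes down with it. As a rough illustration, 10% contaminating membrane containing 20% phosphatidylinositol would move your 8% to about 9%. Erasing the contrast would take gross contamination that your marker blots should reveal. Differences in total yield drop out when you express results as mol%, and class-matched internal standards should leave only modest response errors from shifts in acyl chains.

You should therefore see phosphatidylinositol near 24 mol% in the complete-medium isolates and near 8 mol% in the inositol-free ones, a fall of about 16 points to one third of the control value. Phosphatidylcholine should rise by most of that amount, roughly 10 to 15 points, with smaller changes spread among the other classes. The four cultures in each condition should form clearly separate groups, with similar ER marker enrichment. Use the same membrane-lipid denominator for both, excluding triacylglycerol and sterol esters, and remember that a larger phosphatidylcholine share does not by itself demonstrate increased synthesis.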